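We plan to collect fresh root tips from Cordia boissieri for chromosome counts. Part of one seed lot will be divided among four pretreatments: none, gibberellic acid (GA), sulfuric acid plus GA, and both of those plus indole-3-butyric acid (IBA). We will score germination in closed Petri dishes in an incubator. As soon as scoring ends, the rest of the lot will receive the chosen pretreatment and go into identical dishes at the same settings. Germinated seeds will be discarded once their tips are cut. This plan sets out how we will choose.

A hasty report would call the winner the best pretreatment for the species, which claims more than dishes can show. When C. boissieri is sown in watered outdoor containers, the order can reverse, with the three-part treatment overtaking GA alone. Our seed, however, will stay in dishes. The lot and incubator settings are the same, and the second batch follows immediately, so the screen measures exactly the performance we need.

The analysis will therefore be the ordinary one.

1. For each dish, we will divide the number of germinated seeds by the number sown, using the same final scoring day throughout.
2. For each pretreatment, we will report the mean proportion and its confidence interval, with dishes as replicates.
3. We will select the highest mean, breaking a tie in favor of the simpler preparation.
4. We will divide the number of germinated seeds required by that proportion to estimate how many to treat.

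The remaining seed will then receive the winning pretreatment and go straight into the incubator.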